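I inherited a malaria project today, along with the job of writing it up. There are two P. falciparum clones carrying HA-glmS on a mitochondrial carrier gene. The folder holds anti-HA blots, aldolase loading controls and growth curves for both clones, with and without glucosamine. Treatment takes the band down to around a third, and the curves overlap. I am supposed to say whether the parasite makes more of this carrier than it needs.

I have a third, but a third of what? Every lane comes from edited parasites, and the insertion could have changed expression on its own. If it tripled the carrier, those curves compare excess with normal. I have no grounds to assume any particular shift, and anti-HA would show nothing in the parent.

So I need the parent and an assay that ignores the tag. With no native antibody or mass spectrometry to hand, I will use RT-qPCR in the untouched coding sequence, corrected for primer efficiency and normalised to a reference gene. I must label that as a proxy for protein.

I will grow parent and clones with and without glucosamine, in three biological replicates, harvest at matching stages and track growth for three cycles. The treated parent will expose any effect of glucosamine itself.

Untreated clone over untreated parent gives my starting level. Multiplying by treated clone over untreated clone gives what remains relative to wild type. All three need error bars. If that product is near one, I cannot claim spare capacity, and I will propose conditional deletion.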